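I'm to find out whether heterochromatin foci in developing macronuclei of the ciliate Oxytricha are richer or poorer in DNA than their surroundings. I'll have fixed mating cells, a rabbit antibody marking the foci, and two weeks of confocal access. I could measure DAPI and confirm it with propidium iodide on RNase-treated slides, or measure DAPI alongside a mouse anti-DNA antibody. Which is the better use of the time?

Either way, I'm using a second measurement to vouch for the first, so what counts is whether they could fail together. Two similar probes may both label some form of their target badly. Their agreement then feels like confirmation while leaving the error untouched.

Both dyes are small molecules whose signal depends on how they bind within chromatin. If both underreport my foci, I'll confidently call them DNA-poor. There is a precedent for half of that: Tetrahymena's heterochromatin bodies look depleted by DAPI, but stain so strongly with anti-DNA antibody that they probably concentrate DNA. If AT preference were known to be responsible, an intercalator would be a sensible check, but the cause hasn't been identified. Whether Oxytricha does anything similar is something I have to test.

I'll take the antibody route, choosing one that binds double-stranded DNA of any sequence. The first week goes on titrating it and the permeabilization until contrast levels off, and on DNase, RNase and no-primary controls. In the second, I'll trace foci from the rabbit marker and compare them with nucleoplasm in both DNA channels. If both read low, depletion becomes credible. If only DAPI does, I'll report the disagreement and use FISH for a germline-limited repeat to test whether that DNA is inside.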